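Nora virus passes between fruit flies in their feces, and can persist in a stock unnoticed. It is probably why some control stocks die early. A mutant compared with such a control appears long-lived, and repeating the comparison with the same stocks only repeats the error.

The liver cancer line HepG2 has a different hidden trait. It contains almost no RNA for NSD1, a chromatin enzyme that most cells make. Silencing the gene there probably achieves little, which invites the conclusion that other enzymes cover for it.

In each case, the supposedly normal material is already abnormal before the experiment begins.

Exercise

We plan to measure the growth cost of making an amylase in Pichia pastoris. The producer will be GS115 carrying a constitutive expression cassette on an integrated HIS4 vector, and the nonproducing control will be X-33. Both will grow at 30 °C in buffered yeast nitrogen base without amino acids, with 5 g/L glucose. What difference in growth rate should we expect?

Solution

The control is a stock strain whose health is taken on trust. Any handicap it has will show up as a merit of whatever is compared with it.

X-33 occupies the position of the short-lived flies, because it grows slowly without histidine, while the producer receives a working HIS4 gene. Expect the cost of amylase to be underestimated. Production might even appear free or beneficial. As with HepG2, though, the deficiency lies in the cells themselves, so cleaning the stock cannot help.

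X-33 is sold as wild type but has a defective His4 (C557G), plus over 70 other mutations from GS115. Give both strains 40 mg/L histidine in preculture and main culture. Take exponential slopes of ln(OD) from hourly samples, and compare them once 80 mg/L is shown to give no further gain. For any claim about performance relative to wild type, include the unmutagenized ancestor Y-11430 (CBS7435).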